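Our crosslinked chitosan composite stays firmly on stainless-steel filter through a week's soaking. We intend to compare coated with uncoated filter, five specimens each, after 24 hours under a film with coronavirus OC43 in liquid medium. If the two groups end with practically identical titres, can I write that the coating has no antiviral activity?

The usual fear would be that the coating came off, which your soaking tolerance rules out. My concern is that your sole control undergoes a substantial exposure too. Two treatments can tie because both work, and subtraction then erases both effects. When pain-activated neurons are labelled in mice, even a saline injection lights up cells, blurring the contrast unless labelling waits for that response to subside.

Here the uncoated filter is the saline injection, and a tie could make you dismiss an active coating. Such steel can reduce recoverable OC43 by four to five logs in a day of wet contact. You could claim only no improvement over steel.

To say more, titrate bare specimens immediately and incubate at least three plastic dishes under identical conditions. Loss on plastic is background decay, and additional loss on steel is substrate activity. If that is large, retest with 75 µL dried for about three hours on each surface, and judge the coating once bare steel and plastic agree.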